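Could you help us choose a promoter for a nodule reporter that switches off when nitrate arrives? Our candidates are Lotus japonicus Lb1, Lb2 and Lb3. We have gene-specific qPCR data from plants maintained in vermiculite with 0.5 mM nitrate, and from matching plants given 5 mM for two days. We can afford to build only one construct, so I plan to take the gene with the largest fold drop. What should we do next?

Establish the ranking against nitrate-free plants before you clone. Your maintenance feed supports nodulation, yet two days at that concentration can strip away between about one-third and two-thirds of a leghemoglobin transcript. The most sensitive candidate may have used up much of its response before your treatment began, making it look ordinary.

1. Raise a fresh inoculated batch for four weeks with no added nitrogen.
2. Over the last two days, leave one group unchanged and give the others 0.5 mM KNO₃, 5 mM KNO₃ or 5 mM KCl.
3. Collect nodules at the same age, normalize each gene to two stable references, and confirm that KCl has little effect.
4. Rank candidates by expression at zero divided by expression at 5 mM. Use the 0.5 mM group to judge their sensitivity to small inputs.

Avoid rescaling your existing values, because the effect of prolonged low nitrate is not established. Those values remain relevant if the reporter only needs to detect a rise from 0.5 mM. Finally, test the finished construct, since transcript abundance also depends on RNA stability.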